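Energy transfer between two attached dyes is meant to reveal whether single molecules of the protein EF-Tu are open or compact. For unknown reasons, freezing the labelled protein sometimes creates a signal resembling the compact form, which is then overcounted.

Antibody assays are meant to profile the sugars released from raw plant material. Heating to end an enzyme digestion can remove much of the signal for some of them, probably because they precipitate along with proteins.

The mechanisms may differ, but each result partly records the sample's thermal handling.

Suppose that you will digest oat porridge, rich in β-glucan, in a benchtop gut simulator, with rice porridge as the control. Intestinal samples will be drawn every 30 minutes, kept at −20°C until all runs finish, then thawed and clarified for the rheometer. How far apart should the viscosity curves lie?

Here too, a convenient temperature change separates sampling from measurement, and may alter molecules unseen. The freezer corresponds to the protein's storage or the digest's heating, and dissolved β-glucan is the vulnerable ingredient.

In pig digesta, freezing can erase almost all of its measured effect, probably through aggregation. Suspect, then, that your curves will lie falsely close. Heat, though harmful in the antibody assay, restores thickening in pig samples. Check whether it does so in simulator fluid.

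1. Read a few oat and rice samples fresh, and freeze matching portions.
2. After thawing, spin at 12,000 × g for 10 minutes and divide each supernatant.
3. Hold one part, sealed, at 80°C for 10 minutes, then mix and cool. Include the rice controls, which may also thicken.
4. Read both parts under identical conditions, comparing heated oat with heated rice.
5. Divide stored readings by fresh ones to estimate recovery.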